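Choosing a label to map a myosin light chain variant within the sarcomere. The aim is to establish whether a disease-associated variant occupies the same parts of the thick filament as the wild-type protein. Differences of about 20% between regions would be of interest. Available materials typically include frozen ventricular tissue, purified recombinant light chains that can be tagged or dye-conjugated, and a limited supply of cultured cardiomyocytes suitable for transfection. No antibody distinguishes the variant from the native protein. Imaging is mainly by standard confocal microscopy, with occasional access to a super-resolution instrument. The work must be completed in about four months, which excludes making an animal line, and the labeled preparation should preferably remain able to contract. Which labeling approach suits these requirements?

I would exchange dye-conjugated recombinant light chains into skinned strips of your ventricular tissue. Small dyes usually preserve contraction, and four months is realistic.

Label variant and wild type at the same single cysteine with, say, Alexa Fluor 568 and 647. Exchange them together at a fixed sarcomere length, map their ratio, and repeat with dyes swapped. The ratio matters because rigor exchange can favor the filament center outside overlap, probably through easier access. This may not hold in ventricle, so check your wild-type profile. Wild type in both colors shows whether a 20% difference exceeds your noise. Check replacement by gel and force before and after, restoring troponin C if needed.

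Confocal blurs the roughly 350 nm C-zone, so save super-resolution time for the decisive comparison in myofibrils.

Exchange shows where the protein can reach and bind. If cellular assembly matters more, or exchange is poor (likelier with essential light chains), express HA-tagged versions at low levels in your cardiomyocytes.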